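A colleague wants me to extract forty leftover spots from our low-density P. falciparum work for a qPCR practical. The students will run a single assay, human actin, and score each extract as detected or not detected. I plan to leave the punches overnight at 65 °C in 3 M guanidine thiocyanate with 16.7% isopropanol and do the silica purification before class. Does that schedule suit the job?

Overnight heating in this buffer causes trouble when the aim is to find scarce falciparum DNA, because the parasite signal vanishes while actin still looks healthy. These students are only detecting actin, though, and that signal improves overnight. Nobody will be calling a spot infected or uninfected, so I have no reason to shorten the incubation.

I'll include a blank, start lysis the evening before, and purify in the morning. Provided the blank is clean, actin amplification counts as detection, and any spot that fails gets extracted again. I'm keeping the overnight schedule.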